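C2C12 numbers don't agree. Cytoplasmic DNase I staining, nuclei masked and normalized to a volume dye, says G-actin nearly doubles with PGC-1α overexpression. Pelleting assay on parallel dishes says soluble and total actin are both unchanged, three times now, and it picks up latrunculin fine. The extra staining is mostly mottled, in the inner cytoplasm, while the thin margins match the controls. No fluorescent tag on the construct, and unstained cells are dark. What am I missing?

I'd trust the pelleting assay and suspect that the extra stain is mitochondrial. DNase I labels mitochondria (possibly their DNA) and filament pointed ends as well as G-actin, and PGC-1α drives mitochondrial biogenesis. Your nuclear mask wouldn't remove that signal, and if mitochondria exclude your volume dye, normalizing inflates it. It also fits the mottled inner cytoplasm and unchanged margins, since a real doubling of diffusible monomer should show up in both.

The quickest check is to co-stain for TOM20, ideally with TFAM or an anti-DNA antibody to mark nucleoids.

To measure the bias, wash soluble actin out of living sister cells from both conditions. Extract for 3 to 5 minutes in 1% Triton X-100, 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000 and 10 µM each of phalloidin and taxol, kept isotonic. Wash once, fix, then stain and image alongside fixed-first cells. Compare each region without volume normalization, since extraction removes the dye. Any excess that remains is unlikely to be soluble G-actin.

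Then separate the possibilities:

- If it is mtDNA, digesting DNA before staining should remove the excess. Treat fixed, permeabilized cells with Benzonase in a magnesium-containing buffer, starting around 100 U/mL for 30 to 60 minutes at 37 °C, alongside a buffer-only control. Confirm digestion by loss of anti-DNA staining. Don't use unlabeled DNase I for this, because it would also block the G-actin sites.
- If the signal is mitochondrial but survives digestion, the conjugate may be sticking to the larger mitochondrial mass. Try stronger blocking, longer washes and a different fluorophore.
- If it doesn't follow mitochondria, consider pointed ends or a local actin pool that pellets with organelles, and check whether an actin antibody shows the same mottling.

For the next imaging run, use the nuclease pretreatment if it works, or measure only outside a slightly dilated TOM20 mask. Labeled vitamin D-binding protein is a good independent probe because it binds G-actin without targeting DNA. Include latrunculin to confirm that the revised method still detects a real increase.

In your existing images, the thin margins are the best available readout, and they already agree with the biochemistry.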